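Dear student,

Cell biologists naturally assume that a well without drug is unstimulated. Yet neuron-like cells engineered to carry a dopamine receptor sprout extensions unprompted, probably because they release dopamine themselves. An added stimulant then looks weaker than it is.

Similarly, artificial tethers joining two cell compartments can seem equally good at promoting calcium transfer, probably because natural contacts already do much of the work. Deplete the natural tether, and differences between them can emerge. In both cases, the cells provide what the experimenter meant to add.

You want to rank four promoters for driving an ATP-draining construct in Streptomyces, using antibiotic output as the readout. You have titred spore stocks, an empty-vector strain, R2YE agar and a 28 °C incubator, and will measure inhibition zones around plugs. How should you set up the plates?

Your constructs mimic hunger, and wherever a stimulus also arises unaided, strong and weak treatments converge. A thick lawn probably starves itself, raising the baseline as the dopamine does, so your promoters could tie as the tethers do.

Crowding alone can induce antibiotics, even in the empty-vector strain. Spread about 10³ spores on 20 mL of agar, and cut plugs at 72 hours. Don't try quieting the control with phosphate, which represses the engineered strain too. Not every lab sees the density effect, so check 10⁴ and 10⁵ as well, and rank your promoters where growth is reproducible and control zones stay small.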